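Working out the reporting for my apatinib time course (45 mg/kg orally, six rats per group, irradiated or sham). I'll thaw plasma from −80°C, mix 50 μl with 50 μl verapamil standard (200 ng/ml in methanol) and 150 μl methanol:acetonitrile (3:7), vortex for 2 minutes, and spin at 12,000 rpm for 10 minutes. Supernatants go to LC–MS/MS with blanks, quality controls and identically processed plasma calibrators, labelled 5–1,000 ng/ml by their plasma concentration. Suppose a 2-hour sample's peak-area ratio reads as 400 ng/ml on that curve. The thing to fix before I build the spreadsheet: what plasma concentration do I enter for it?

The obvious entry is 400 ng/ml. The preparation dilutes 50 μl of plasma to 250 μl, but the calibrators undergo the same fivefold dilution and are labelled by plasma concentration, so the curve already accounts for it.

What could undo this is apatinib or verapamil going down with the protein pellet. To bias the result, that loss would have to change the peak-area ratio differently in study samples and calibrators. Four volumes of organic solvent denature plasma proteins and generally release reversibly bound drugs like these well. Any remaining loss is shared by the calibrators, which are also plasma and are processed identically. If apatinib recovery were 85%, for example, a 400 ng/ml calibrator and a 400 ng/ml sample would both lose 15% and still give the same ratio. Irradiation might shift plasma protein levels somewhat, but that should hardly affect extraction into 80% solvent.

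The direct reading holds, and it lies well within the calibrated range. With the run's quality controls passing, I enter 400 ng/ml, with no dilution or recovery correction.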